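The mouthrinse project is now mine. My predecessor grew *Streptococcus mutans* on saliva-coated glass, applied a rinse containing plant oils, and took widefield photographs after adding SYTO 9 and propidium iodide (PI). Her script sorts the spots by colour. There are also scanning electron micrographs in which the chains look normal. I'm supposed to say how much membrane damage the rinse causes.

What does a green spot actually tell me? It could be an intact coccus. It could also be a damaged one whose nucleic acids have apparently gone, leaving no target for PI and a persistent band of SYTO 9 around the edge. These photographs can't distinguish them, so the script's red fraction is a floor on damage. The electron micrographs don't settle it, since leaky cells often look normal.

I need to see inside the green cells. I'll prepare rinsed, unrinsed and killed samples for structured illumination and read each channel by itself. Damage will be red interiors plus hollow green rings, divided by all cells, including the solid green ones. A red cell with a green edge stays in the damaged column.

These biofilms can contain extracellular DNA, so I'll watch for red coats on green centres. Many of those would mean I can't even claim a floor.

I mustn't assume rings will appear. Support comes mainly from qualitative *S. aureus* images, and experience elsewhere varies. Any statement about survival will also need plates.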